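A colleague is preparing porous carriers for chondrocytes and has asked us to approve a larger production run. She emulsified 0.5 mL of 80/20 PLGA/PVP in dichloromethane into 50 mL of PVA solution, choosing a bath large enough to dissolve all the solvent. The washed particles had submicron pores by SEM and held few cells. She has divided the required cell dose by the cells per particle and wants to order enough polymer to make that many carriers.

The order should wait, because it is based on carriers whose pores are probably smaller than they need to be. Her oil-to-water ratio is 1% v/v. Staying under dichloromethane saturation, about 1–1.5%, undershoots the 2–2.5% window in which micron-scale pores form. A generous increase would also fail, as pores shrink or vanish from around 3%.

She should keep the 50 mL bath and prepare batches with 0.75, 1.0, 1.25 and 1.5 mL of oil phase, changing nothing else. SEM of several particles per batch will locate her own peak, which matters because the window is not established across formulations. FTIR should confirm PVP removal. Etching the existing stock is no substitute, since its pores would stay mainly submicron.

If 2% works, she can hold it there and move toward 40/60 PLGA/PVP for pores of around ten microns. Larger pores can carry more cells, but she must count chondrocytes on the new particles to find out. She should then divide the dose by that count and size the order accordingly.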